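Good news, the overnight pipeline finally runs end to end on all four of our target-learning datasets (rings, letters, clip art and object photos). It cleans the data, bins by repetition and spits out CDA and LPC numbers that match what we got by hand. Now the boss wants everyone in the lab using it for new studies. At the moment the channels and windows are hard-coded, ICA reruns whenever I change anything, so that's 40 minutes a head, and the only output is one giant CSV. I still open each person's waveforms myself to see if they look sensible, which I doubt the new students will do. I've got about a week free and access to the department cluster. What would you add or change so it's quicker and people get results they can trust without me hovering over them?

I'd prioritise saving the ICA results and turning your visual checks into an automatic report. Budget about a day for each of these:

1. Cache each stage, rerunning it only when its inputs or settings change. Put binning and scoring after ICA so that new windows take seconds, and run one cluster array job per participant with a fixed seed.
2. Move channels, windows, event codes and thresholds into one config file per study, with lab defaults. Stop with a clear error on missing channels or unexpected event counts. Score stimulus types separately, and require a check of group polarity and scalp maps, collapsed across repetitions, before labelling anything LPC. Photos can give a frontocentral negative slow wave in that window, and as it shrinks with repetition, students could misread the rising voltage as growing load.
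3. Generate a page per participant showing waveforms, scalp maps, removed components, trials per bin, RT by repetition and horizontal EOG by cue side before ICA. Start by flagging over 25% trial loss, over 10% bad channels or averaged EOG above about 3 µV, then tune against your existing datasets.
4. Write separate trial, participant and quality tables, stamped with the config and code version. Pin package versions and make your hand-checked results a test that every code change must pass.
5. Write a short guide with good and bad waveforms, then have a new student run a dataset unaided and fix whatever trips them up.

Require a recorded accept or exclude decision for each participant before group averaging, so that students have to look. Collapse those review waveforms across repetitions to keep the effect from influencing exclusions.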